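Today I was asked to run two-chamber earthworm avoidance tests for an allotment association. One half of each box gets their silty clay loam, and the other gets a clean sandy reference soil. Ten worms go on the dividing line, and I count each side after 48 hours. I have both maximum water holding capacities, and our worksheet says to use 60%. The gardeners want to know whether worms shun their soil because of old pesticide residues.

Avoidance counts arise from worms responding to everything that differs between the halves, including how easily they can stay hydrated. The worksheet's percentage suits artificial soil. At 60%, the allotment soil's fine pores could hold water at around −1,600 hPa while the sand is far more comfortable. I might mistake escape from dryness for escape from pesticide.

Both halves therefore need the same matric potential, about −40 hPa (pF 1.6). I will saturate triplicate cores packed like the boxes, equilibrate them at several steps from pF 0 to 2.5, and fit retention curves. Volumetric content at pF 1.6, times water density and divided by dry bulk density, gives each gravimetric target. I expect something like 65–80% of capacity.

I will wet each half in place without stirring, keeping the divider in, and put a tensiometer into both sides of a spare box after two days. Support for this target is thin and concerns reproduction, so I will also offer worms two clean soils of contrasting texture. Any preference there warns me against blaming residues alone.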